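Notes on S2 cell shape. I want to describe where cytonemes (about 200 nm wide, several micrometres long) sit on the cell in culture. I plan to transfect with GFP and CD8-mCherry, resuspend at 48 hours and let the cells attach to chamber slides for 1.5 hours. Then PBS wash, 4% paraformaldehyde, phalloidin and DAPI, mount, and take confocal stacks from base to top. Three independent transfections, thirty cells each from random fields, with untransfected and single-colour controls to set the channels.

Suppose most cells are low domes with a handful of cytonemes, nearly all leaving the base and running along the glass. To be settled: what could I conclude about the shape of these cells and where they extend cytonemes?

Let's start with what paraformaldehyde fixation is good at. It is routine for adherent cells, whose thin parts are supported by glass and can survive washing and slow crosslinking. A cytoneme projecting into the medium has no such support. It is a 200 nm membrane tube around a slender actin bundle, and it can retract or snap during washing, fixation and mounting.

How much loss would matter? We would have to lose most free projections while keeping attached ones, and that is just what we should expect here. The cell body can also slump during fixation or be compressed by mounting, although some flattening is probably real attachment. Our channel controls reveal neither change, and every transfection would repeat them.

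So we could conclude only that the fixed cells are low domes whose surviving cytonemes lie on the glass. The living cells are probably rounder, with additional cytonemes leaving their sides and tops. We should take gentle live stacks of CD8-mCherry at 1.5 hours, then image the same cells after fixation, comparing height and cytoneme origins. For staining, we can try 4% formaldehyde with 0.5% glutaraldehyde, wash gently, quench the autofluorescence and image in buffer, checking the result against the live cells.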